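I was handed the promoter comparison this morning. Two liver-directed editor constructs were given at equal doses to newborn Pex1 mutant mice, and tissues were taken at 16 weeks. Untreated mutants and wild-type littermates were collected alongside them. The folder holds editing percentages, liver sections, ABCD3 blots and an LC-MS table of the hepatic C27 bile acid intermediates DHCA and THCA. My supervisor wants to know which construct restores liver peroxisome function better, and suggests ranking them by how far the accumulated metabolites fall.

That ranking makes sense if these metabolites should fall when the liver is corrected. I would hesitate over C26:0-lysophosphatidylcholine, which can sit at untreated levels for months even in a liver whose total C26:0 has recovered. It could make two good constructs look useless.

My table contains DHCA and THCA, however. Hepatocytes make them, and hepatocyte peroxisomes shorten them to form mature bile acids. Both production and processing happen in the cells we targeted, and 16 weeks should be long enough for a response. I can use the suggested ranking.

1. I will check sample identities, internal standards and batch assignments, and put all concentrations on the same tissue-weight basis.

2. I will plot each mouse and confirm that both intermediates separate untreated mutants from wild type. Without a clear gap, a rescue fraction would be unstable.

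3. For each construct and intermediate, I will calculate (untreated mean − treated mean) / (untreated mean − wild-type mean). Zero means no improvement, and one means normalization.

4. I will resample mice within groups a few thousand times, recalculating both rescue fractions and their difference each time. The middle 95% of those values will give my confidence intervals.

5. I will compare the results with editing, the peroxisomal membrane protein ABCD3 and histology. I expect them to agree. High intermediates alongside poor editing and abnormal tissue would mean inadequate correction.

6. I will recommend the construct with greater rescue, provided the interval for the difference supports it. If both reach wild type, or the interval includes zero, I will report that these data do not distinguish them at this dose and age.

My conclusion will cover liver function at 16 weeks, which is what I was asked about. The folder has everything I need, so I can start on the plots today.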